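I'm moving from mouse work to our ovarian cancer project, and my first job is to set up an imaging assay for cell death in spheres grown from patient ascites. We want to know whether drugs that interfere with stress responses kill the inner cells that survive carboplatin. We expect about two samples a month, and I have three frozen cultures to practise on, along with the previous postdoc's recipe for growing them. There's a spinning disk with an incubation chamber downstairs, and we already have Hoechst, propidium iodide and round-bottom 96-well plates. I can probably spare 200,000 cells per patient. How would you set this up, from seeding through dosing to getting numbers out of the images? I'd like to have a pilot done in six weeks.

I'd grow one sphere per well and measure propidium iodide (PI) by depth. Seed 2,000 cells in 100 µL of the postdoc's medium, making sure the plates are ultra-low attachment, spin at 200 g for three minutes and allow three days. Sixty wells uses 120,000 cells. Add 2% basement membrane extract if aggregates stay loose.

Spend two weeks on sphere formation, two titrating carboplatin (10 to 300 µM, dissolved in water) and two on the pilot. Give a partly lethal dose for 72 hours, wash, then add stress drugs for 72 hours. Include vehicle, single agents and a fully killed control, with five spheres each. If the recipe contains Y-27632 or N-acetylcysteine, wash them out before dosing, as these survival supplements can mask killing. Whether Y-27632 does so with your cells and drugs is uncertain, so test vehicle and drug with and without it on a practice culture, checking that withdrawal alone leaves spheres healthy and compact.

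Keep PI at 1 µg/mL and image before the second treatment and at the end, adding 5 µg/mL Hoechst for the final three hours. Take 10x stacks at 5 µm steps with fixed settings. In Fiji, outline each sphere and measure the PI-positive fraction of nuclear area in the outer 50 µm and the interior, using individual slices and treating patients as your replicates.

Signal fades beyond roughly 50 to 100 µm, so a dark core isn't necessarily alive. If killed controls have dark centres, switch to a fixable dead-cell dye and clearing. Replate a few unstained spheres to check whether survivors regrow.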